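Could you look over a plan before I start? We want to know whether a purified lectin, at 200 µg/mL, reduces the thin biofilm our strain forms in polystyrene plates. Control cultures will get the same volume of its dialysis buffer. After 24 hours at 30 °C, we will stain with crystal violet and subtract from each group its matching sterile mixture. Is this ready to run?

The usual worry would be the buffer, but your controls receive that too. I would look instead at the subtraction, which measures a background without cells and applies it to wells full of them. That works only if the cells leave the background alone. If they reduce it, you remove signal that was never there.

Your lectin could supply just such a background. Protein probably coats the plastic and holds dye, and bacteria may degrade it or compete for the surface. With so little biofilm, an oversized blank could make an inactive lectin look like a strong inhibitor.

Added protein can stain more in sterile medium than in a culture, so change the analysis. Keep all four groups on every plate and plot them raw. Subtract sterile medium with buffer from both sets of cultures, and test their difference across independent experiments. Report sterile lectin minus sterile buffer separately, as interference. If sterile lectin wells clearly outstain the treated cultures, they cannot be those cultures' background. If the two sets of cultures match, report no detectable change in staining.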